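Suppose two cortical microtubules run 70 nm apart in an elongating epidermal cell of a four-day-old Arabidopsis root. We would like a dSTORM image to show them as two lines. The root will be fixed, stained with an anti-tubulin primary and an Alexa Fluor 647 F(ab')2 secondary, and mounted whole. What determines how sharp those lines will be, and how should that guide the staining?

Each point in the image is the fitted center of one blink. Its position variance is roughly

σ² ≈ s²/N + 8πs⁴B/(a²N²),

where s is the spot's standard deviation, N its photon count, a the pixel size and B the background variance per pixel.

Adding antibody supplies more blinks but does not increase N for any one of them. In whole Arabidopsis roots, excess fluorescent secondary raises B, so precision worsens. The obvious choice, the 1-10 µg/mL used on animal cells, can even leave no recognizable filaments. That last point comes from hands-on experience, without a matched comparison, and the equation does not establish its cause.

A line also needs enough points, and experience shows that overdilution leaves gaps. The best concentration is therefore low, but high enough to keep filaments continuous.

Hold the primary at 1.0 µg/mL and start the secondary at 0.04 µg/mL. Since results vary between laboratories, include matched roots at 0.1 µg/mL and your usual concentration. Expect smaller σ with dilution, and measure the pair using the most precise condition that gives continuous lines.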